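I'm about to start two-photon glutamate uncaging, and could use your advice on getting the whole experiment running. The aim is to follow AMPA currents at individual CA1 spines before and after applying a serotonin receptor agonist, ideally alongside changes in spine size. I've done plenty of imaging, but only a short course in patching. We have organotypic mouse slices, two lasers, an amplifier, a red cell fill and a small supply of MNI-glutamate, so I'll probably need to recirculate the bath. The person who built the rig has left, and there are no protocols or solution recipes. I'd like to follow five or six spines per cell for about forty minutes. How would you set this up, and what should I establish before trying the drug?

First establish forty minutes of stable uncaging responses without drug.

1. Practice patching until access stays below 25 MΩ, within 20%. Use (mM) 135 cesium methanesulfonate, 10 HEPES, 10 phosphocreatine, 4 MgCl2, 4 Na2ATP, 0.4 NaGTP and 0.1 spermine, plus red dye, at pH 7.3 and 290 mOsm. Hold at −70 mV. Spermine replaces polyamines whose washout can enlarge AMPA currents and mask potentiation. This may not hold in every preparation, so check for run-up from break-in in pilot cells with and without it.
2. Use carbogenated ACSF containing (mM) 127 NaCl, 25 NaHCO3, 1.25 NaH2PO4, 2.5 KCl, 25 glucose, 2 CaCl2 and 1 MgCl2, plus 1 µM TTX and 10 µM CPP.
3. Recirculate 5 to 10 mL with 2.5 mM MNI-glutamate. Shield it from light, humidify the gas and monitor osmolarity.
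4. Have your laser safety officer check the rig, then align both beams on beads. Uncage at 720 nm and image Alexa 594, if that's your fill, near 810 to 840 nm.
5. Deliver 1 ms pulses 0.5 µm from proximal spines at similar depths, raising power until currents reach 10 to 20 pA.
6. Every five minutes, correct drift, average five trials per spine and take a stack. Measure spine brightness relative to the dendrite.

Then record ten baseline minutes and add agonist to the reservoir, interleaving vehicle controls, with one cell per slice. Drift easily mimics depression, and beading means too much light. If dialysis erases the effect, use perforated patch on fluorescent protein-expressing cells.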